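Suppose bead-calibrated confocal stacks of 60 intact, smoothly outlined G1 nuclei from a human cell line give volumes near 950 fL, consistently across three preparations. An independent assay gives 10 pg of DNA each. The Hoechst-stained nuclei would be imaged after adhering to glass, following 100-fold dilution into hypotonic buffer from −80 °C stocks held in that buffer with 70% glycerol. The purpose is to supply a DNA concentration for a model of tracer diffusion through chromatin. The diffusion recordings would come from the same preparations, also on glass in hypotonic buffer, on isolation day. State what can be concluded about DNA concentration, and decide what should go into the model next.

Dividing 10 pg by 950 fL gives about 10.5 mg/mL, averaged over the whole nucleus. The mass exceeds the roughly 6.5 pg of a diploid human G1 nucleus, but many cell lines are aneuploid, and it was measured independently. Bead calibration addresses axial distortion, while 60 nuclei and agreement across three preparations make sampling error a minor concern. Adhesion and hypotonic buffer can both change nuclear geometry, but the diffusion recordings share those conditions, so they chiefly limit extrapolation to living cells.

What the two measurements do not share is storage history. Diffusion would be recorded in fresh nuclei, whereas volume would come from nuclei held in 70% glycerol at −80 °C and then abruptly diluted. The remaining 0.7% glycerol should matter little, but the preceding dehydration, cooling and rehydration could alter chromatin packing or the lamina enough to leave a different final volume. Chromatin in low salt swells readily, and returning it to the same buffer does not guarantee a return to the same size. Smooth outlines argue against rupture, yet a uniformly swollen nucleus would also look smooth. Consistency cannot exclude this either, since all three preparations received the same treatment.

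Thus 10.5 mg/mL describes the stored and diluted nuclei, and it may or may not describe the fresh ones. The risk matters because a 15% increase in each linear dimension raises volume by about half and lowers concentration by about a third. The model would then attribute the observed hindrance to the wrong chromatin density. DNA mass per intact nucleus should survive storage, so that assay needs no repeating.

Take calibrated stacks of fresh G1 nuclei on isolation day, on glass in the recording buffer, and give the model 10 pg divided by that volume. If it is near 950 fL, keep 10.5 mg/mL. If it differs, use the concentration from the fresh nuclei.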